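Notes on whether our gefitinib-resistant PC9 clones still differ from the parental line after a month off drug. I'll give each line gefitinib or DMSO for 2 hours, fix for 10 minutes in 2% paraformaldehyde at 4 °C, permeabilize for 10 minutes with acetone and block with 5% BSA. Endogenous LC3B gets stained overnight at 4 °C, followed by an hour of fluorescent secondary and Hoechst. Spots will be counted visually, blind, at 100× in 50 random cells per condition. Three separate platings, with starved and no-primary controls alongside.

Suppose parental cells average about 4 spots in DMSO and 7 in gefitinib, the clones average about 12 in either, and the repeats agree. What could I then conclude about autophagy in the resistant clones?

Your count responds to any concentration of LC3B antibody bright enough to stand out from the cytoplasm. That usually means lipidated LC3B on autophagic membranes, but antibody precipitates, fixation artefacts or LC3B caught in protein aggregates can look similar. To explain your result, these would have to add about eight spots per cell specifically in the clones, across three platings. Processing artefacts should affect both lines similarly, and secondary antibody precipitates would appear in the no-primary control. Aggregation is chiefly a problem with overexpressed LC3, whereas you are staining the endogenous protein. With a clean no-primary control and a clear rise on starvation, autophagic vesicles are much the likeliest explanation.

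The more important limit is that vesicle number reflects both formation and removal. If the clones made autophagosomes at the parental rate but took three times as long to clear them, you would also see 12 spots against 4. A change in lysosomal function is plausible in drug-selected cells, and the starvation control cannot distinguish it from faster formation.

The unchanged count in gefitinib could also reflect a counting ceiling, although 12 spots should be easy to resolve at 100×. A higher count in starved clones would settle that.

You could conclude that the clones still differ from the parental line after a month off drug: they carry about three times as many LC3B-positive autophagic structures at baseline, and two hours of gefitinib does not raise that number as it does in parental cells. Report this as a persistent increase in autophagosome abundance. To claim higher flux, compare the lines with and without about two hours of bafilomycin. Faster formation would give a larger gain in the clones, while slower clearance would give a similar or smaller one. Whether autophagy contributes to resistance would need a separate inhibition experiment.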